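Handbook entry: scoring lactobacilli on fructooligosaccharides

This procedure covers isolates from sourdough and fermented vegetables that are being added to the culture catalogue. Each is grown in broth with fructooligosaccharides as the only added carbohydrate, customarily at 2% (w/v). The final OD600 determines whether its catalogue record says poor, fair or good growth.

Test concentrations well below 2% before assigning a score.

1. Prepare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, because extra oligosaccharide can lower yield, sometimes by nearly half. Whether this happens with lactobacilli needs checking.
2. Match inoculum and broth strength, and include sugar-free controls, to isolate the sugar's effect.
3. Follow biological triplicates for 72 hours, because early plateaus may be temporary.
4. Score the independently confirmed peak in blank-corrected final OD, stating its concentration. A low reading at 2% alone establishes neither poor growth nor acid inhibition.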